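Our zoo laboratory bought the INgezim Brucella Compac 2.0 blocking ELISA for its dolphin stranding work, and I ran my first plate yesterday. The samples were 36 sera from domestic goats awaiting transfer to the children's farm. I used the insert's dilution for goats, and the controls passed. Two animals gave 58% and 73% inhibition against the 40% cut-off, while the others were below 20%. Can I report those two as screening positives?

False positives from overly concentrated serum are a concern when this kit's livestock dilutions are carried over to dolphins, for which 1:20 is the provisional choice. Your samples came from goats, a species the instructions were written for, so there is no new dilution to establish. With valid controls, apply the 40% cut-off as printed and report both animals as screening positives. Hold the transfer, separate the two goats, and follow your veterinary authority's usual procedure for notification and confirmatory testing.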